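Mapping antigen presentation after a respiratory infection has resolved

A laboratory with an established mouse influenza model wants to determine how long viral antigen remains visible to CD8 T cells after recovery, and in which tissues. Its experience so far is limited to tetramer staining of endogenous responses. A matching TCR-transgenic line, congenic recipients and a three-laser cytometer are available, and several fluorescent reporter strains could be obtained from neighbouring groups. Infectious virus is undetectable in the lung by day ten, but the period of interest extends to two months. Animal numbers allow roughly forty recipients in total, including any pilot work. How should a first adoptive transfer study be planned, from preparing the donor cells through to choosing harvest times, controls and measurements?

Transfer labelled naive transgenic cells at staggered times after infection, reading division three days later, before much recirculation occurs.

- Negatively select CD8 cells, confirm they are CD44-low, label with 5 µM CellTrace Violet and inject one million intravenously.
- Pilot with six mice. Allocate five each to transfers on days 7 (positive control), 15, 30 and 60, two to uninfected controls, and four per later time to epitope-lacking virus, which controls for bystander division. Stagger infections so that transfers share donor preparations.
- Harvest mediastinal nodes, distant nodes, spleen and lung, measuring congenic cell counts, division, CD69 and CD44. Intravenous anti-CD45 three minutes before euthanasia excludes circulating cells.

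Judge each tissue by division above its epitope-lacking control, since even distant nodes may hold antigen. Reporters are optional. Nur77-GFP may detect signalling without division, but can miss recognition in pre-expanded cells harvested late. Naive cells may fare better, but first check that GFP separates the two infections. Naive cells enter lung poorly, so test negative lungs by culturing their dendritic cells with transgenic cells.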